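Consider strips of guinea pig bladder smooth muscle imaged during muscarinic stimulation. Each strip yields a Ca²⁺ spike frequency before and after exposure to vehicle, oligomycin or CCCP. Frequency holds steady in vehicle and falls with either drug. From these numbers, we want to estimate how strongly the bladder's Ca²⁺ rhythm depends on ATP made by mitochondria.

Define surviving activity as S = after/before, so inhibition is 1 − S. Assume, for illustration, that separate influences multiply.

Oligomycin stops mitochondrial ATP synthesis, leaving a fraction A of activity. It also keeps respiratory carriers reduced, encouraging reactive oxygen species (ROS), which leave a fraction R. Thus S = A × R. Reading 1 − S as ATP dependence silently assumes R = 1.

CCCP cannot verify that assumption, since it introduces another unknown, depolarization. Equal inhibition need not mean equal causes.

We therefore need a condition that brings R to 1. Repeat all three treatments with 10 µM MitoTEMPO, confirming with total ROS and superoxide probes that any rise is prevented. Provided the antioxidant alone leaves spiking unchanged, oligomycin now gives S′ ≈ A, and hence R ≈ S/S′.

If S′ exceeds S across animals for oligomycin only, ROS contribute to its action and CCCP probably acts differently. Assigning the residual 1 − S′ to ATP still requires measuring ATP.

Evidence that R falls below 1 is arterial and inconsistent between laboratories, so estimate it in bladder yourself.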